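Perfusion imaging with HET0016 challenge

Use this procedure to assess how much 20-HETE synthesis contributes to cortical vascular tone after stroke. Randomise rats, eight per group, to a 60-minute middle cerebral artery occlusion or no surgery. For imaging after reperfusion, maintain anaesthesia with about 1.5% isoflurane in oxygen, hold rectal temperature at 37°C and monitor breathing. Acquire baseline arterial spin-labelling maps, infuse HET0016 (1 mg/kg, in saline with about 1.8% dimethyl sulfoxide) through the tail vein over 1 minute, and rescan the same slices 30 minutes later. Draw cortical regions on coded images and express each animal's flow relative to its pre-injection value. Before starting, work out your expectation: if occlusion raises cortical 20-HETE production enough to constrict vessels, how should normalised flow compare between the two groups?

A 300 g rat receives 0.3 mg of HET0016, or roughly 5 micromoles per kilogram, against inhibitory concentrations in the tens of nanomolar. That leaves around a hundredfold margin for binding, distribution and clearance, so useful inhibition at 30 minutes is likely. The compound dissolves poorly in water, so check that the infusate is clear, although losses would need to be large to erase that margin.

The solvent or infusion could itself alter flow. Assuming roughly 1 mL injected, however, 18 microlitres of dimethyl sulfoxide enters about 20 mL of blood, giving 0.1% initially and around 0.01% after distribution. The volume effect should largely fade before rescanning, and both groups receive it, so a sizeable stroke-specific artefact is unlikely. Isoflurane dilates cerebral vessels and could compress the response, but 1.5% ordinarily leaves room for further dilation.

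You should therefore expect higher normalised flow in the stroke group, rising above 1 in viable, reperfused cortex as the extra constriction is relieved. Unoperated rats should remain near 1 or rise less. Absolute flow after stroke may still be lower, because each animal is compared with its own baseline.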